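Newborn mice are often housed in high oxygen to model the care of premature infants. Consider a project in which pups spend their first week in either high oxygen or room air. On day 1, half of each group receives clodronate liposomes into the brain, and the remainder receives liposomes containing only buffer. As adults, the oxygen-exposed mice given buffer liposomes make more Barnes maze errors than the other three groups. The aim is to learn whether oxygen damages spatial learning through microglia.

A liposome is taken up by microglia whether or not it holds a drug. The impaired mice thus met oxygen, anesthesia, a needle and a load of lipid, and their errors may depend on the combination. Removing the responding cells would protect learning even if oxygen alone left it intact.

To separate these possibilities, repeat the experiment with saline and uninjected mice added in each atmosphere. Adding them only in room air would miss a vehicle that matters only alongside oxygen. Within each sex and treatment, compute:

D = mean errors after oxygen − mean errors after air.

Place confidence intervals on three differences. D(saline) − D(uninjected) tests the procedure, D(buffer liposomes) − D(saline) tests the vehicle, and D(clodronate) − D(buffer liposomes) tests depletion. Microglial involvement in oxygen injury alone is supported when D is similarly positive across the controls and falls with clodronate.

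This concern rests on limited observations of cell shape in rats. Check it in mice by scoring the unbranched share of microglia a day after saline or buffer liposomes, counting a shift in either direction.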